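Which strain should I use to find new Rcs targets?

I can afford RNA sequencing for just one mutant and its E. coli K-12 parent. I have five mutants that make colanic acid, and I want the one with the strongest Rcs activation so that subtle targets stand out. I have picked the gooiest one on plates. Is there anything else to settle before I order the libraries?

Picking the gooiest colony is common, but it can select for polymer shedding instead of activation. A modest-looking mutant with anchored capsule might express far more, and you would miss the subtle targets it could reveal. Plates cannot settle this in either direction. Run RT-qPCR for *wza* and *rprA* on all five under your sequencing conditions, normalize to 16S rRNA and then the parent, and choose the highest. At every harvest, look for cloudiness before decanting. Encapsulated cells can resist pelleting, and losing them could bias your libraries toward less activated cells.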